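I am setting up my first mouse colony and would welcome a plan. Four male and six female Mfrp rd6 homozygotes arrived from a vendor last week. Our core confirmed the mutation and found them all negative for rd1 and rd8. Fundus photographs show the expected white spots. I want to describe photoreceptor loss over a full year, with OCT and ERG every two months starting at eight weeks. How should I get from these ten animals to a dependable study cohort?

Hold off pairing until all ten have been genotyped for Pde6b rd10. This allele has been found in a commercially sourced rd6 colony, and your results cannot exclude it. The rd1 assay examines exon 7, whereas rd10 is in exon 13. White spots appear with or without it.

Two carriers, neither showing detachment, will produce about one-quarter rd10 homozygotes. Those pups have no detectable outer nuclear layer by six weeks, before your first planned scan, and would make MFRP loss look far more destructive than it is.

1. Ask the core to amplify Pde6b exon 13 separately from each founder and Sanger sequence c.1678C>T (p.R560C). Reading the coding strand, score C alone as wild-type, overlapping C and T as a carrier, and T alone as a homozygote.
2. Pair only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. Replace any carrier, or mate it to a noncarrier and keep the rd6 homozygous pups that test clean.
3. Freeze DNA from all founders, and run the four tests on every future import.
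4. Move your first OCT sessions to four and six weeks. At four weeks, expect the rd6 outer retina to have roughly three-quarters of normal thickness. A subset nearer one-quarter, or with detachment, suggests a second mutation.
5. Keep scanning later generations, since a recessive allele outside your panel stays hidden until two carriers meet.
6. If severe animals remain unexplained, sequence whole genomes of affected and unaffected relatives at about 30-fold coverage. For an affected-by-unaffected cross with mixed pups, filter for variants homozygous in affected and heterozygous in unaffected mice, and separately for those heterozygous in affected and absent from unaffected mice. Take coding variants first and confirm them in more animals.

Nobody can say from one colony how common rd10 is, or whether it came from the supplier. Checking yours costs ten extra amplicons.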